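A splicing reporter can read differently in cell bodies and axon terminals

Two-color splicing reporters do not always give one ratio throughout a neuron, even when 2A peptides are included to let the fluorophores diffuse freely. In larval Drosophila motor neurons, reporters for mutually exclusive exons of the calcium channel gene cacophony favor the dominant exon more strongly in terminals than in cell bodies. The same exon wins in both places, but by different margins.

Because splicing happens in the nucleus, it is natural to image whichever part of the cell is convenient. But if you measure one cell type at its terminals and another at its cell bodies, you can mistake a difference in location for a difference in splicing. Watch for this whenever you pool or compare reporter ratios from different parts of neurons.

For one exon pair, the shift is known to keep its direction when the colors are swapped, so an inherent difference between the two fluorescent proteins does not explain it. Its cause is unknown. One possibility is that reporter transcripts are selectively transported and translated locally. Another is that background light around crowded cell bodies inflates the weaker signal. The shift does not tell you where the native protein's isoforms reside.

The shift occurs with two mutually exclusive exon pairs in this gene, but not with a reporter for its skippable exon 34. For other genes, neuron classes or species, check before treating compartments as interchangeable. In a few animals, image cell bodies and terminals of the same identified neuron type with matched, unsaturated settings. See whether the ratios agree within the precision you need.

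Compare cell types within one compartment, terminal against terminal or cell body against cell body. A workable way to test whether a difference depends on the colors is to image a second, color-swapped reporter with the same settings. If reading frame selects the color, the upstream fluorophore must have no stop codons when read out of frame. EGFP and mRFP1 qualify, whereas TagRFP-T does not. Avoid mRFP1 aggregates when measuring.

The swapped pair also calibrates the ratio. In your chosen compartment, divide the exon B signal by the exon A signal in each construct. Provided both constructs splice alike, the square root of the product of these two ratios is the molar ratio of the reporter products. This can differ substantially from estimates for the native gene, so confirm absolute isoform proportions independently.

Choose one compartment before you collect data, use it for every group, and name it with each ratio. Pool compartments only after showing that they agree for your reporter and cell type.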